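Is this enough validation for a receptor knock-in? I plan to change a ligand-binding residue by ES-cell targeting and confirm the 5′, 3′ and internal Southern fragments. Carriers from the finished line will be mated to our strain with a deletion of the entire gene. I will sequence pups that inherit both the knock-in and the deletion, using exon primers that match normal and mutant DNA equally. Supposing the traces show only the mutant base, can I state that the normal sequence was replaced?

Yes, that would support the statement as it stands.

Knock-in validation can mislead when the sequenced animal has a wild-type chromosome opposite the targeted one. Normal sequence is expected in that animal, so nobody notices if some of it comes from an extra copy beside the mutant exon. Southern fragments can look correct too, because a tandem duplication can extend far beyond them.

Your pups have the whole gene deleted on their other chromosome. That chromosome offers your primers nothing to bind, so everything in the trace comes from the knock-in chromosome. Since the primers amplify both versions, a normal copy there would appear as a second peak. You are also sampling descendants of the finished line, which is the material your claim concerns.

There is consequently no need to add digital PCR, pulsed-field gels or genome sequencing to search for a retained copy. Carry out the cross as planned, name the genotype of the sequenced pups in your methods, and report the mutant-only traces as showing clean replacement.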